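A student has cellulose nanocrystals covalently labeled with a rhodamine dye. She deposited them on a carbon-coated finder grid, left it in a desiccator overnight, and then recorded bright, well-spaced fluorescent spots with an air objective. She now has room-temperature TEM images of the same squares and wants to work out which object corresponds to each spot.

Each TEM position y arises from a fluorescence position x as y = Ax + b + d. Here A describes rotation and scaling, b is an offset, and d is that crystal's own movement. When a grid dries between images, d varies unpredictably, which calls for immobilizing the crystals in 1% gelatin beforehand.

Her grid was already dry when it gave bright spots, so d is essentially zero and gelatin is unnecessary. Ordinary registration follows. She should fit A and b using at least three noncollinear landmarks, transform each spot, and check the fit against an unused landmark.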